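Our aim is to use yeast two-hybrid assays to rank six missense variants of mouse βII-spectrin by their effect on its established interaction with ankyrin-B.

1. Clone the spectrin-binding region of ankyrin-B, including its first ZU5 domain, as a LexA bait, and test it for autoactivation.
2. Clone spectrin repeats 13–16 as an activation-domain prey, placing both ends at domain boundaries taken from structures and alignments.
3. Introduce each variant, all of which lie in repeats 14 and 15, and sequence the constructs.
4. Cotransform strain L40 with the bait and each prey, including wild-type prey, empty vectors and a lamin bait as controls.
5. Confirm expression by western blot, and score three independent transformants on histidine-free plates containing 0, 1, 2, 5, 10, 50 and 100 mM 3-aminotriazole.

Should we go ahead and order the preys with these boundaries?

Ankyrin's first ZU5 domain binds a surface formed by spectrin repeats 14 and 15, and recognition depends on how those two repeats sit against each other. A prey spanning repeats 13 to 16 contains that whole site, including the linker. My main concern with any spectrin fragment would be its ends, because the last helix of one repeat runs straight into the first helix of the next, and a careless cut can destabilise the neighbouring fold. Here the ends follow structures and alignments, and a complete repeat lies on each side of the binding site. Any fraying should therefore stay well away from the variants, and I would not expect those nearer an end to be unfairly penalised.

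I next wonder whether a variant could grow poorly for reasons unrelated to binding. All seven preys share the same boundaries, fusion partner, bait and host, and sequencing excludes stray changes in the inserts. A substitution might lower the amount of protein, but the western blot should expose that. It might instead disturb the local fold without lowering abundance, though that would still be a real effect on the interaction, which is what the aim sets out to rank. Three independent transformants guard against an odd colony with an unusual plasmid copy number.

False growth also seems well covered. The bait is tested for autoactivation, while the empty vectors and lamin bait should reveal a prey that is sticky or activates the reporter without ankyrin. A strong interaction could hide moderate defects on plain histidine-free plates, but the series from 0 to 100 mM 3-aminotriazole gives both weak and strong binders room to separate. I would expect an ordering by reporter strength, possibly with ties, and that suits the stated purpose. The wild-type prey will show directly whether this pair of fusions works in yeast.

I am confident that the boundaries are well chosen, and I see nothing in the outline that needs changing. Go ahead and order the preys.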